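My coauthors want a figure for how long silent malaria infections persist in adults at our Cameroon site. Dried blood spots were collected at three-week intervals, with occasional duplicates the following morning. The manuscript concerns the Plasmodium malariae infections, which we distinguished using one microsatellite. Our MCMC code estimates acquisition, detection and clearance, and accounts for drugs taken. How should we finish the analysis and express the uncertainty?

Run the model you have and present mean persistence with a conventional 95% credible interval. A lower-bound reading would be called for if the fit could invoke same-genotype relapses, because it would tend to trade one lengthy episode for a chain of brief ones. That happens with single-marker vivax data. P. malariae has no known hypnozoites, and its late reappearances are attributed to continuing low-density infection. That persistence is what you want to measure, and your code has no relapse process with which to break it up.

Spend your effort on detection, since this species often circulates near the assay limit. Use the following-morning duplicates to set that prior, without borrowing a value from another species. Let infections already present at enrollment begin before it, and let those present at the final round continue afterward.

Finish with routine diagnostics, including a refit of data simulated on your three-week schedule, since poor detection can shorten estimates by itself. Describe the result as the mean duration detectable by genotyping.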